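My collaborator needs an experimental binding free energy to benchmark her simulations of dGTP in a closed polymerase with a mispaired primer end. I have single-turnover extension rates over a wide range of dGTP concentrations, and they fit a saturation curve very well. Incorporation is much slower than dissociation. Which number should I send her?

The natural move is to put the curve's midpoint into ΔG° = RT ln(Kd/1 M). However, that midpoint can exceed the net Kd roughly tenfold despite slow chemistry, shifting ΔG° by over 1 kcal/mol. A second nucleotide may accelerate incorporation, although the evidence comes from a single system.

Instead, titrate dGTP into fluorescently labelled enzyme that reports closure, using excess dideoxy-terminated DNA. Check for primer artifacts by globally fitting stopped-flow and quench data obtained with the normal primer. Convert the resulting net Kd, and tell her which primer it describes.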